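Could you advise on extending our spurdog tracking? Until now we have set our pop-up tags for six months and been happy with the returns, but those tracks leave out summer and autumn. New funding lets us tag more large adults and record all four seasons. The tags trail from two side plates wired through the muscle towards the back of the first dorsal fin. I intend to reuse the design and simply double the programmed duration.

Change the position of the plates as well as the timer. Holding for six months does not show that a mount will hold for twelve. The muscle you use is thin, and wires can gradually cut a path out of it, probably because of drag. Shedding can begin at around six to seven months, just as your earlier deployments were ending.

Line up the front holes with the base of the spine on the first dorsal fin's leading edge. Send a hollow needle from one side to the other through the cartilage where that spine begins, expecting more resistance than you are used to. Miss the hard spine itself and the vertebral column beneath. Work out the depth beforehand by dissecting a comparable carcass, as no standard figure exists. The second needle runs parallel through muscle, one hole spacing back. Then thread the wires and fasten the plates.

The evidence is modest, confined to pregnant females, and stops at one year. Check your own outcome by establishing why each short record ended. A tag that floats up early with its whole mount probably pulled through the tissue.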